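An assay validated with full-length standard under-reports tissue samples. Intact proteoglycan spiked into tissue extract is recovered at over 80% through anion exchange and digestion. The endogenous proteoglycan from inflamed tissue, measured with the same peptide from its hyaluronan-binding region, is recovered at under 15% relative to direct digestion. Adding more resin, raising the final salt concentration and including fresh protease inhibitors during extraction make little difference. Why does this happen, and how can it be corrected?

Most likely, the endogenous proteoglycan was already cleaved in the tissue. In inflammation, ADAMTS proteases and MMPs separate the hyaluronan-binding G1 region of versican or aggrecan from the glycosaminoglycan-bearing region. Anion exchange captures the molecule mainly through those chains, so free G1 is lost in the flow-through, washes or early salt fractions, whereas direct digestion counts it. That loss can outweigh the enrichment, leaving less G1 signal than in unfractionated extract. Your intact spike keeps its chains and recovers well. More resin or stronger elution cannot recover what has already come off, and inhibitors cannot undo earlier cleavage.

To check, digest matched portions of input, flow-through, washes, early fractions and high-salt eluate, and measure G1 alongside a peptide from the C-terminal G3 region, which should recover better. Blot the same fractions after chondroitinase treatment.

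- Cleavage gives small G1 fragments in the unbound or early fractions. Confirm with a neoepitope antibody, which detects a band near 70 kDa for ADAMTS-cleaved versican V1.
- Sparse or undersulfated chains are less likely, and would put full-length core in those fractions. Lower the loading and wash salt.
- Hyaluronan-bound aggregates lost during buffer exchange or clarification would leave G1 in a pellet or on a filter. Extract in 4 M guanidine and keep 6 to 8 M urea present during loading.

If it is cleavage, measure total G1 by direct digestion of unfractionated extract, which already works for you. Use SP3 or S-Trap cleanup and a heavy peptide standard. If sensitivity is inadequate, enrich with an antibody against G1 or the peptide itself. Hyaluronan affinity capture is an alternative, but needs folded G1 freed from endogenous hyaluronan.

Keep the anion exchange result if it is useful, but report it as glycosaminoglycan-bearing G1. Report G3 separately, since it can come from intact molecules or C-terminal fragments. Adding an assay for the semi-tryptic neoepitope peptide would measure cleavage directly.

Revalidate with both recombinant G1 fragment and full-length standard in inflamed tissue extract, checking recovery and dilution linearity. Don't apply a blanket correction to old results, because the cleaved proportion will vary with inflammation. Reassay retained extracts instead.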